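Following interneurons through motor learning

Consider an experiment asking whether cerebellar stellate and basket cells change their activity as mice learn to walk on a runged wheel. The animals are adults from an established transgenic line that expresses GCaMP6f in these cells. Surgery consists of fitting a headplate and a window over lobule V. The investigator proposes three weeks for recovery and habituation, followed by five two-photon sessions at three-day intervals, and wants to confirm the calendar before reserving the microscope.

The proposed calendar is appropriate. An early finish becomes necessary when a local AAV injection drives heavy indicator expression in nearby interneurons. With synapsin-driven D3cpv, such cells can be bright by days 3–4 and usable only until about day 6, or day 12 with mannitol. These mice, however, inherit their indicator and receive no virus. Surgery starts no surge of expression, so healing and behavior determine the dates.

Proceed as follows, counting surgery as day 0.

1. Implant the headplate and window, provide analgesia, and monitor weight and wound healing according to the approved protocol.
2. Allow about two weeks for recovery. Check that the window is clear and that surface vessels appear sharp.
3. During the third week, habituate each mouse to handling and progressively longer head fixation. Keep the runged wheel for the experiment itself, so that early learning is recorded.
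4. Around day 20, choose fields and save a vessel map and reference stack for each one. These allow the same cells to be found again.
5. Record on days 21, 24, 27, 30 and 33. Use the lowest adequate laser power, keep acquisition settings constant, and film the paws in synchrony with imaging.
6. Correct for motion, match cells across sessions, and calculate ΔF/F as (F − F0)/F0, where F0 is the cell's baseline fluorescence. Exclude sessions in which clouding or movement prevents reliable matching.
7. Compare activity across days at similar walking speeds, treating the mouse as the independent replicate.

Mannitol has no role here, because there is no viral injection whose effects need delaying. Squeezing the sessions into the first ten days would only mean recording through a healing window in less settled animals. The investigator can reserve the microscope as planned.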